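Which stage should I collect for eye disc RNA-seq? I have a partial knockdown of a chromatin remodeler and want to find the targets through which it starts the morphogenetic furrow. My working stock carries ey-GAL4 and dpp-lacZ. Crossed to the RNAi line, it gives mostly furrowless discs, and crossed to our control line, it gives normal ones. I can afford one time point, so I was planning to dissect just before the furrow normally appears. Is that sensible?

Your time point depends on this being an initiation defect, and you have only seen it in animals carrying dpp-lacZ. That reporter can leave controls normal yet turn poor furrow progression into failure to initiate. You could end up sequencing the wrong stage and attributing a combined effect to your remodeler. Nobody knows how common this is, so check your own stock.

Set up driver alone, driver plus reporter, driver plus RNAi, and driver plus both, at one temperature and as siblings where possible. Stain late third-instar discs for Elav and actin. Record the fraction with a furrow, eye field area, and the Elav-positive share of that area. If the RNAi does more damage alongside dpp-lacZ, that chromosome is a modifier.

Then choose your stage from the reporter-free knockdown. If posterior medial photoreceptors appear, initiation occurred, and you should collect when the furrow begins to lag. If they never appear, your early collection is reasonable. Assess Dpp activity with phospho-Mad in those animals, and make your libraries from reporter-free larvae too.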